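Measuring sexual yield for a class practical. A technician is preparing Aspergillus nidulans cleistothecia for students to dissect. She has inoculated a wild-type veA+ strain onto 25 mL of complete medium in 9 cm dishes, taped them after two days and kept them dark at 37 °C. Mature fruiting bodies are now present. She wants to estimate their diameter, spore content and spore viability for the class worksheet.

Plate closure can distort such measurements when a mutant responds abnormally to aeration. Strains lacking hmbB, for example, look nearly sterile under tape and need deep, unsealed agar to form normal-sized bodies. The technician's strain is wild type, which fruits whether sealed or not. Her plates are suitable, and she can score them in the usual way.

She should pick at least ten mature cleistothecia and roll each on clean agar to remove adhering conidia and Hülle cells. After measuring its diameter, she crushes each in a known volume of sterile liquid and counts the ascospores in a haemocytometer. Concentration multiplied by suspension volume gives the yield per body. She then spreads a few hundred spores per plate and calculates percentage viability as 100 × colonies / ascospores plated.

Diameters of roughly 200–300 µm, yields of a hundred thousand to a million spores, and viability near one third are reasonable expectations. The worksheet should give her means and ranges, together with the culture age and growth conditions.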